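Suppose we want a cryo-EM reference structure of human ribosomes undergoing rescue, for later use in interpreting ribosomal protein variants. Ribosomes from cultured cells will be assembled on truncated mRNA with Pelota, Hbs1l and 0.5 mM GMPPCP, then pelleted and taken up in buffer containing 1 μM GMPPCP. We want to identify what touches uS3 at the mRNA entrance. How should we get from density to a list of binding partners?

A map averages whatever the particles hold when they freeze. For a simple site at equilibrium, the occupied fraction is c/(c + Kd), where c is the free ligand concentration and Kd is the dissociation constant. Using only the final 1 μM, we would predict that weak sites are empty.

However, these particles first encounter 500 μM nucleotide, which can fill much weaker sites. After dilution, ignoring rebinding, the fraction of that occupancy left at time t is exp(−kt), where k is the dissociation rate constant. We know neither constant for the entrance, so the final buffer cannot rule the nucleotide out.

Rabbit ribosomes prepared this way can show GMPPCP-like density at the latch between h18, h34 and uS3. That observation is anecdotal, retention through pelleting is only one possible explanation, and whether human ribosomes do the same is unknown. Still, the reasoning gives us an inexpensive procedure.

Because any stage could supply a ligand, list every reagent at its greatest concentration. Because Pelota's β3′-β4′ loop enters the channel, build it before judging what is left. Then fit GMPPCP to compact leftover density before invoking the N-terminal domain of yeast Hbs1. Use homology where the density forms a fold or joins a chain.

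A ligand we supplied should also track its reagent. Compare any available vacant-channel maps made with and without it, matching resolution and bound factors so that neither blurring nor protein loss explains a difference. Collect new omission or substitution data only if the conclusions require it, remembering that omission may release Hbs1l.

Will this procedure always give the right identity? It will not. A co-purified nucleotide may fit just as well, which is why the comparison counts.

If the fit fails or the density survives without GMPPCP, try other candidates or leave it unbuilt. Otherwise, report a probable reconstitution artifact with its assembly concentration, and keep it off the list of functional uS3 partners.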